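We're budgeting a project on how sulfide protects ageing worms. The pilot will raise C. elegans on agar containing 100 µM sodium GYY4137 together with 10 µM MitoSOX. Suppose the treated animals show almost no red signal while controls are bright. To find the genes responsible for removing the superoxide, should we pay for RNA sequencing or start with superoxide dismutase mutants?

Neither expense would be justified yet. GYY4137 can quench MitoSOX in the plate itself, so you could be hunting genes for a decrease that never occurred.

Make seeded plates without worms, containing donor or vehicle, each with and without dye, following the pilot's preparation and timing. Subtract the respective dye-free readings and compare. Weaker fluorescence with donor disqualifies the pilot images.

You could then try staining after treatment, which is unproven, or failing that an independent redox sensor. Fund the genetics only once a readout validated with this donor shows a decrease.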